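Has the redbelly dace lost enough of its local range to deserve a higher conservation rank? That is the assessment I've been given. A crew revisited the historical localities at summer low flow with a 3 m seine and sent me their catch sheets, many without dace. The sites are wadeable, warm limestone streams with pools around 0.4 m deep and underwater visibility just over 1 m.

A small seine often misses open-water minnows that a snorkeler would see, even with only about 1 m of visibility. Cloudiness penalizes both methods, and deeper water helps only snorkeling, which often yields double or triple the detections. These empty nets could therefore exaggerate the decline. Before calling any locality lost, I'll have it snorkeled slowly upstream on at least two days. Since the advantage varies, I'll estimate local per-visit detection, p, and add visits until the chance of missing dace in k independent tries, (1 − p)^k, is acceptably small.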